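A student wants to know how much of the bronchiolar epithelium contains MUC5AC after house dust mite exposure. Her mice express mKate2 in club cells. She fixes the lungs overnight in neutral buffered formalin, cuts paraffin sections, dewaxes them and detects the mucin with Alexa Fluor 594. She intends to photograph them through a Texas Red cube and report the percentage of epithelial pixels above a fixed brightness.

Question 1. What will her photographs show?

Expect both mucin and club cells. mKate2 can stay fluorescent through paraffin processing, without retrieval or antibodies, and this cube collects its light.

Question 2. How does that affect her percentage?

Every bright reporter pixel outside the mucin raises it, possibly severalfold.

Question 3. What should she do first?

Since the retained brightness is unquantified, she should image dewaxed, DAPI-only sections from equally treated reporter-positive and reporter-negative mice at identical settings. She can then use Alexa Fluor 647, provided those sections are nearly blank in its channel.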